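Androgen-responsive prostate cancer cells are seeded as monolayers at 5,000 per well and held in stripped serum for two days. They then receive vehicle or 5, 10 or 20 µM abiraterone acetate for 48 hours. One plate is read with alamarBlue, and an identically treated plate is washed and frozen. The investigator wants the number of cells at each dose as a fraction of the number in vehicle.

Within the linear range, a well's fluorescence is F = B + N × q, where B is background, N is cell number and q is the signal generated per cell. Subtracting background and dividing by the stripped-serum vehicle, marked 0, gives:

Relative fluorescence = (N / N₀) × (q / q₀).

This equals relative cell number only if treatment leaves q alone. Abiraterone acetate, like enzalutamide, appears to raise q in such cultures, so expect fluorescence to increase with dose while DNA and ATP barely move or edge down. A cell-free control has N = 0 and thus says nothing about q. An untreated standard curve measures only q₀.

Separating the two factors requires a second measurement. Assay DNA on the frozen plate and use blank-corrected relative DNA as N / N₀, which answers the investigator's question. Substitution then gives:

R = relative fluorescence / relative DNA ≈ q / q₀.

The dye therefore overestimates cell number by 100 × (R − 1) percent. Because the effect is documented in few lines, determine R from your own independent repeats.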